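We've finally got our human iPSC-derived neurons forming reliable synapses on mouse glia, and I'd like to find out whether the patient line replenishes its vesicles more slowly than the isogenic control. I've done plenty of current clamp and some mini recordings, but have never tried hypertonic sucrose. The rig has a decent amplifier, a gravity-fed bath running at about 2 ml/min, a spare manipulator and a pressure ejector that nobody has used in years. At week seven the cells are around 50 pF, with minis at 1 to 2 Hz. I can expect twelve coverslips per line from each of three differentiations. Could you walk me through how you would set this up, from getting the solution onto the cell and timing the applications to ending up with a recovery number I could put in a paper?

I'd use paired puffs of 500 mM sucrose in bath solution, measuring recovery as second charge divided by first.

- Flush the ejector line and test it with dye. Place a 3 to 5 µm tip about 50 to 100 µm upstream, starting at 2 to 4 psi. If it leaks or misses dendrites, use a wide, valve-switched gravity barrel.
- Hold at −70 mV with 3 to 4 MΩ pipettes, caesium internal, 0.5 µM TTX and, for excitatory responses, 50 µM picrotoxin. Keep temperature constant.
- Check access with a 5 mV step just before each puff, since sucrose itself can raise it and shrink the second response. Compensate if stable, and require under 20 MΩ and under 20% drift.
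- Apply for about 5 s, long enough to reach a plateau. Test gaps of 5, 10, 20 and 60 s from puff end in shuffled order, resting two minutes between pairs. Record gap-free with the trigger.
- Integrate each transient from onset, subtracting the plateau consistently.

Pilot on spare controls, looking for at least 80% recovery by 60 s and checking that those access limits are workable. If repeated pairs run down, use one pair per cell near half recovery.

Aim for 10 to 15 cells per line per differentiation, blinded and interleaved. Fit exponential recovery per cell, then report time constants, initial charge and access at both puffs, showing each differentiation separately and accounting for it statistically. Present recovery as a relative comparison between lines, remembering that the same access rise distorts larger currents more. Sucrose measures largely calcium-independent refilling, so add stimulus trains if you suspect a calcium-dependent defect.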